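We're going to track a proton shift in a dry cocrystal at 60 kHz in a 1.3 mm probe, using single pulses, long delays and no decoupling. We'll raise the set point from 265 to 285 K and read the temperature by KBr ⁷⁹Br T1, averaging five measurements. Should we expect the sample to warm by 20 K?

Radiofrequency heating is the usual worry, but with so little pulsing it should be negligible.

Notice instead that all five readings rely on one technique. Averaging removes noise and keeps whatever error comes with the technique. Membrane fusion assays show the danger: replicates agree, yet swapping which vesicles carry which fluorescent probes can greatly change the signal.

So T1 may well say 20 K without the sample warming that much, and your shift per kelvin would come out too small. Near ambient temperature, T1 can match the set-point span while exceeding methanol's by half. It can also lie about 10 K from the KBr shift thermometer.

This is unexplained and varies between labs, so check yours. Add a middle set point, and measure T1, the drift-corrected bromine shift and sealed neat methanol at all three, with your working speed and flows. Trust methanol's span if another method comes within 1–2 K of it.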